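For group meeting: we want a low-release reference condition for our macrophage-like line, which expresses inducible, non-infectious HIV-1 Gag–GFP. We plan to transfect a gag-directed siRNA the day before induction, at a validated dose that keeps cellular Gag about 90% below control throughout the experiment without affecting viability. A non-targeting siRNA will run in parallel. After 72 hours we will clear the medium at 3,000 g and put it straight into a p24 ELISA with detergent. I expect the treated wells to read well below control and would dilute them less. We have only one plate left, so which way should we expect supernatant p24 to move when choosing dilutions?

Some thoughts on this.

The starting point is that released p24 has to come from the Gag these cells make, and you are holding that about 90% below control. Assembly depends on Gag concentration at the membrane, so release could fall even more steeply than the cellular level. For the supernatant to rise instead, something would have to outweigh a tenfold loss of supply.

Could low cellular Gag reflect faster export? That would be worth considering with a trafficking perturbation, but your siRNA targets the message itself. An early burst before silencing takes hold could also linger in medium collected over 72 hours, except that you transfect before induction and the knockdown holds throughout. Leakage from dying cells matters because a 3,000 g spin leaves soluble Gag and small vesicles in the sample, and the ELISA can count those along with particles. With viability unchanged and much less Gag per cell to leak, though, I can't see that reversing the result.

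Macrophage-like cells can also respond to transfected RNA by making interferon. The non-targeting siRNA covers much of that, and any extra tetherin would tend to retain particles, lowering the reading further. Finally, some p24 kits detect uncleaved Gag less efficiently than mature capsid. That would affect both arms, so it bears on the absolute signal and should leave the direction intact.

I'm therefore confident that supernatant p24 should go down, plausibly by around tenfold or more, although the size is less certain than the direction. Go ahead as planned, using your usual dilution for the controls and diluting the treated samples about five to ten times less, or as little as the kit allows if the controls are already near that limit.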